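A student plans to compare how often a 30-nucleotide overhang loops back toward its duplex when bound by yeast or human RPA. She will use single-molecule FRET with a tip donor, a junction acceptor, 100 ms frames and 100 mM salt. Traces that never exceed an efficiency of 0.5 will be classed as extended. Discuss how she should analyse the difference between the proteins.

Model answer: The classification turns the distance to one reference point into a verdict on overall geometry. Whenever a short-range signal is used this way, movement toward other points is undercounted. Two samples can then appear to differ in how much they move when they really differ in where they go.

If either RPA brings the tip toward the duplex interior, its loops may remain below threshold, and that protein would wrongly be ranked as holding DNA straighter. Junction labels understate excursions in POT1-bound telomeric DNA. For RPA this is only a suspicion, which a comparison of label positions would test.

Low FRET at the junction is insufficient evidence of extension, so the statistics should wait for that comparison. With each protein, she should retain the tip donor and test acceptors at the junction and roughly four and eight base pairs into the duplex. Every construct needs its own bare and bound baselines, which should replace the universal 0.5 cutoff. She should score hundreds of individual traces, report dynamic fractions at every position, and take kinetics from the placement giving the widest reproducible range for each protein.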